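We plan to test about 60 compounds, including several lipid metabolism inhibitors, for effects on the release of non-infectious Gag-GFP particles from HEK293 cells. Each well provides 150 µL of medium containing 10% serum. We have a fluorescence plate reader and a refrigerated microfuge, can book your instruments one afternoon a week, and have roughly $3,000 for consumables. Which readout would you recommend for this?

I'd read Gag-GFP fluorescence in clarified medium on your plate reader, normalize it to the matching cell lysate, and confirm hits by pelleting. It is cheap and needs no bookings. Total particle counts would mislead, because serum particles and extracellular vesicles overlap with yours in size, and lipid inhibitors can change vesicle output.

Transfect in bulk, split into 96-well plates, and add compounds in phenol red-free medium, ideally FluoroBrite with your usual serum. Start with 1 and 10 µM in triplicate at matched DMSO, adjusting for known potency. After 24 to 48 hours, clarify the medium at 1,000 g for five minutes and read 100 µL in black plates at about 485/520 nm. Lyse the cells in 0.5% Triton, subtract the respective blanks, and calculate release as medium signal over medium plus lysate, corrected for volume.

Run one pilot plate first with vehicle, untransfected cells and budding-defective G2A Gag-GFP, aiming for a Z′ near 0.5 or better. In the screen, include compound-only blanks for autofluorescence and an LDH assay, since leaking cells mimic increased release. Serum lipids can mask synthesis inhibitors, so retest those in delipidated serum before calling them inactive.

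If background is too high, spin 120 µL at about 20,000 g for 90 minutes at 4°C and resuspend in a small volume for a 384-well plate. Mark the tubes' outer side, because the pellets will be invisible. That spin is also how I'd confirm hits in either direction, followed by a Gag blot and a dose response. Save the booked afternoons for imaging hits or counting GFP-positive particles.

For any compound that may block myristoylation, pellet the medium whatever the first reading shows. Unassembled Gag can apparently leave viable cells in soluble form, so a budding block could look inactive or even like increased release. This may not happen in HEK293 cells, but comparing total and pelleted signal against vehicle will tell you.

If sensitivity is still poor, HiBiT-tagged Gag is the best alternative, provided you can read luminescence. A p24 ELISA avoids recloning but could consume most of your budget and may detect uncleaved Gag-GFP poorly. Both also count soluble Gag. I'd allow roughly $1,000 for the screen and keep the rest for follow-up.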